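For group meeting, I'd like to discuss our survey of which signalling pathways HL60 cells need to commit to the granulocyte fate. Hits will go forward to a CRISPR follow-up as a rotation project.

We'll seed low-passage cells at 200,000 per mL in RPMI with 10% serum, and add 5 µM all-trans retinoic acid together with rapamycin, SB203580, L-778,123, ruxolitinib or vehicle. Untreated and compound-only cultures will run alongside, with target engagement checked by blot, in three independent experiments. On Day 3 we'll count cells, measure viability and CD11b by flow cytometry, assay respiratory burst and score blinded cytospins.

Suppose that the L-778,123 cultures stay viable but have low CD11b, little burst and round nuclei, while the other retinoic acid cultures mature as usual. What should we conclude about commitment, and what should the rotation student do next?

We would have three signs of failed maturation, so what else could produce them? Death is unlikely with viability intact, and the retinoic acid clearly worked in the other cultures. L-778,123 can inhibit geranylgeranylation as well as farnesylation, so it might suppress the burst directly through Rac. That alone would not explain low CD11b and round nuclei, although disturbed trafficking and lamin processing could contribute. That gives the drug a plausible route to each readout, so their agreement may reflect one shared side effect. What could we measure that does not need prenylated proteins to deliver, assemble or shape it? Granulocytic transcripts come before all those steps. If CD11b is merely failing to reach the surface, its mRNA should still rise.

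We should therefore leave commitment undecided and hold the CRISPR work. The student should run Day 3 RT-qPCR for ITGAM, ITGB2 and other granulocytic genes in untreated, compound-only, retinoic acid and combination cultures, using reference genes checked for stability. A parallel set washed at about 24 hours, including the retinoic acid control, would show whether surface CD11b and burst can recover, although recovery alone could also mean a reversible block.

If the combination induces the panel much as retinoic acid does, and well above compound alone, the programme is proceeding despite appearances. We should call a block only if induction also fails in viable cells.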